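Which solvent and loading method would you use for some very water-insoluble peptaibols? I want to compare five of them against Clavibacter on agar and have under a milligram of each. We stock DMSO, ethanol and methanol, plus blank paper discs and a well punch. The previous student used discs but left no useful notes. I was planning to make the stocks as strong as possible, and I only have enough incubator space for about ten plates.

I would use methanol and wells, with stocks at only 1 mg/mL. Very hydrophobic peptides can stick to paper, and their zones can shrink or even vanish at high doses. That may not happen with your peptaibols, but test a wide range before calling any inactive.

- Make the stocks in tightly capped glass vials and store them at −20 °C. If you cannot weigh the samples accurately, dissolve each whole, using its recorded mass.
- Pour seeded plates to an even 3 to 4 mm depth and punch six 6 mm wells in each.
- Load 30, 3, 0.3 and 0.03 µg, each in 30 µL, plus a methanol blank and a positive control such as vancomycin. Two plates per peptaibol fill your ten spaces and use about 100 µg of each.
- Allow two hours for diffusion and evaporation, then incubate at 25 to 28 °C for two to three days, or until the lawn is clear to read.

Run one plate per compound first, then use the second for twofold steps around the best dose, which may be a middle one. Ethanol is a reasonable substitute, while DMSO is best kept for anything that won't dissolve, since it stays in the agar.

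If zones are tiny at every dose, spot 5 µL directly onto the lawn and look for clearing underneath. Zone size reflects mobility as well as potency, so confirm any ranking by broth microdilution, keeping the solvent at about 1%.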